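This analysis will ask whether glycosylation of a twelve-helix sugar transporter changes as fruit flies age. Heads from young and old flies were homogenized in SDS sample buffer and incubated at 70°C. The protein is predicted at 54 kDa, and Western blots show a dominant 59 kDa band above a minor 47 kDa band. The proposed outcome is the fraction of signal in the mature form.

We will first establish which band is monomeric. Heating in SDS can shift most of a multipass protein into a discrete aggregate roughly 25% higher, mimicking maturation, while the glycosylated monomer migrates below prediction. Head membranes will therefore be extracted overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, clarified, and denatured overnight in reducing SDS buffer at room temperature. A matched heated homogenate will run alongside. If it gains 59 kDa signal while losing 47 kDa signal, we will score the upper band as probable aggregate. An unchanged upper band remains a candidate glycoform.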